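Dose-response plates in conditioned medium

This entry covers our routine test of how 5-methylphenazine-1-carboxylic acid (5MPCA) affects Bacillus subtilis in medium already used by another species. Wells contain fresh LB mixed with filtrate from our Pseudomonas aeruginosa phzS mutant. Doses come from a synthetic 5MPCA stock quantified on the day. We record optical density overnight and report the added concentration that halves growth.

1. Identify the dose's source. Mutant filtrate alone may supply negligible 5MPCA, although findings elsewhere are inconsistent, so check by LC-MS before relying on it. For culture-derived doses, we grow E. coli expressing phzA-G, phzM and late-frameshifted phzS at 30 °C with selection, then potentiate its filtrate with 5 mM dithiothreitol.
2. Proceed normally here, because the measured synthetic stock supplies the compound.
3. Dilute the stock twofold, holding the filtrate fraction constant so that only the dose varies.
4. Normalize growth to zero-dose wells, which account for the conditioned medium's own effects.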